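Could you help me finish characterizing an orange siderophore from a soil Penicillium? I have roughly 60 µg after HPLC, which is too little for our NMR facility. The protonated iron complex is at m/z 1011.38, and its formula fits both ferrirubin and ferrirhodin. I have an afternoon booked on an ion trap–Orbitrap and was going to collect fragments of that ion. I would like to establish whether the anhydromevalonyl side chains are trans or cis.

Take the iron out before your booking. The two complexes fragment much alike, whereas their free ligands break down by different routes.

Start with a portion, since these conditions were developed for milligram amounts. Heat the aqueous sample with excess 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform, and desalt the water layer on C18. In positive electrospray, look for a 52.91 Da drop to m/z 958.47. Fragment that protonated ion at about 35% normalized collision energy, and check that the pattern holds at other energies.

The trans ligand, from ferrirubin, expels internal hydroxyornithine (130.074 Da) while keeping every acyl group. Expect an intense 828.399 among many fragments, including 716.35. The cis ligand, from ferrirhodin, mostly sheds acyl units of 112.052 Da, giving 846.42, 734.37 and 622.32.

Set the resolving power near 100,000, because cis also yields a little 828.410 by losing an acyl group and water. Describe the result as an MS/MS assignment. The rule has a narrow experimental basis, so run standards if neither pattern clearly dominates.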